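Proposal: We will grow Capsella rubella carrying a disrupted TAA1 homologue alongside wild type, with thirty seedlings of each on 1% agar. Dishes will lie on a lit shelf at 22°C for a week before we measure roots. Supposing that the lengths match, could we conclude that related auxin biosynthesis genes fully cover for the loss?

Review: The claim spans all circumstances, while the test samples one simplified setting. When an assay omits something that brings a trait into play, real differences can vanish. Mouse pups on wholly clean bedding often freeze instead of approaching their mother, probably because nothing smells familiar, so their ability is underrated.

Your dishes could likewise understate the gene's contribution, and you would credit its relatives with too much. Matching lengths would establish only normal elongation on that shelf.

The analogy cannot tell us what to change, but Arabidopsis offers a lead. Its taa1 mutant, wei8, seems mild on horizontal plates. Grown vertically for three days in darkness and four in continuous light, it shows badly impaired gravitropism and meristem degeneration. This is unexplained, lightly documented, and may not carry over to Capsella.

Please add that regime, with wei8 and its parent to show that it works locally. Score downward growth and meristem integrity before making any claim about redundancy.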